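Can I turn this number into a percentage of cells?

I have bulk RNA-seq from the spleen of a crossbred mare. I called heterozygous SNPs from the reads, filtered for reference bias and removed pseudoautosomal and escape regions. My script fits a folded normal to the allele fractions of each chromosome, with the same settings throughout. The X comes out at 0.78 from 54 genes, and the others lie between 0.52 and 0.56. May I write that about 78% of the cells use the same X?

Yes, that is a fair reading of your data.

The conversion goes wrong when a library has unequal alleles outside the X too. This happens in some public RNA-seq samples, possibly through pooling, contamination or chimerism, and it can produce a convincing X estimate without any skew. You would recognize it by processing the two autosomes nearest the X in size in exactly the same way. A folded estimate of 0.60 or more on either would disqualify the sample.

Your script has already covered those two chromosomes, along with all the others. None exceeds 0.56, which is ordinary for balanced chromosomes, so there is nothing to rerun.

Report that approximately 78% of the sampled spleen cells share one active X and 22% use the other, and give the autosomal range alongside. Your SNPs are unphased, so you cannot say whether the favored X came from the dam or the sire. Keep the claim to the tissue you sampled, since her other organs may differ somewhat.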